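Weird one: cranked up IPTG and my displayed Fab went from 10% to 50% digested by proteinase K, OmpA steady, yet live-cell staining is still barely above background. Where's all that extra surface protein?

Much of it probably isn't on the surface, since the protease can reach internal protein in damaged cells and one cut anywhere counts as digestion. I'd suspect, in order:

1. Overexpression has made the envelope leaky. OmpA can survive while soluble periplasmic proteins are digested, so leakage could explain the whole increase. Check propidium iodide uptake and repeat the digest with an unsaturated blot for periplasmic MBP or SurA in the same samples. Only fusion loss clearly exceeding the marker's supports exposure.
2. Export has stalled, exposing a cleavable linker while the Fab stays inside. A retained marker with staining only after permeabilisation, or a protected Fab fragment after digestion, would support this.
3. The Fab is outside but misfolded or missing its partner chain. Compare antigen binding with staining for each chain.

For all three, try lower IPTG at 20 to 25 °C overnight, and optimise by live-cell staining. Include a known displayer to check the stain. If nothing improves, try an scFv or another anchor.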